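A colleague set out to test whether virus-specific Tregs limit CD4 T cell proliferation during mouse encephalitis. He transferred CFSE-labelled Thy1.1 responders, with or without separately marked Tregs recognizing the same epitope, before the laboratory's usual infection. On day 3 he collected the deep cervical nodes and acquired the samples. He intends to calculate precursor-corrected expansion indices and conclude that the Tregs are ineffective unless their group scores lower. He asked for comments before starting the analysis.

These samples cannot support that conclusion. By day 3, divided responders may already be leaving control nodes, while Tregs appear to keep them in place. The Treg group could thus contain more responders with less CFSE even if the overall response is suppressed. Precursor correction does not help, because it uses only the cells recovered.

He should repeat the experiment on days 3, 4 and 5, with three to five mice or more in each group at each harvest. Alongside the cervical nodes he needs spleen, brain and a non-draining node, each with absolute Thy1.1 responder counts and CFSE profiles.

The verdict should rest on the combined pattern. Persistently lower spleen and brain counts, with less dilution as the days pass, favour suppression even if the node is sometimes fuller. A node still filling while controls empty points to delayed departure. Annexin V and CXCR3 staining will help assess death and impaired homing as alternatives.

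The evidence for retention is indirect. Giving additional mice in both arms daily FTY720 from just before infection would test whether a division deficit persists with egress blocked.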